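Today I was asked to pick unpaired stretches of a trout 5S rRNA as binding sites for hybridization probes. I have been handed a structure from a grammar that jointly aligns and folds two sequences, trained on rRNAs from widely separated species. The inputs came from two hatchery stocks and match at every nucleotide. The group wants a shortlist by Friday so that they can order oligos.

Identical sequences are just as conserved in their loops as in their stems. This grammar may have learned that conservation means pairing, so it could have closed up the very stretches I am looking for. If I simply read sites off this structure, I risk discarding good ones.

I would expect it to contain about as many true pairs as a single-sequence fold, with the share of its pairs that are correct lower by something like 7–10 points. So I need to refold first. I will look for a homolog at 55–80% identity, and failing that, use the parent single-sequence grammar. The shortlist will come from that new structure.

The evidence for this bias is slim and its cause unproven, so I will also fold a few known 5S structures alone, doubled, and with distant partners, using grammars trained on the same data. If doubling leaves correct/reference pairs steady but lowers correct/predicted pairs, our model adds false pairs. The hatchery fold stays in my folder only as a control.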